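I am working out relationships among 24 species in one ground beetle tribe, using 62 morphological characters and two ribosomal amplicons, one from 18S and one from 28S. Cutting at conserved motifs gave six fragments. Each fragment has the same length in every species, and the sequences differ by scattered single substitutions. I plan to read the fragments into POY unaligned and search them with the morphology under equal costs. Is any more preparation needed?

Your plan is fine as it stands. Combining ribosomal sequences with morphology in POY becomes risky when loops and stems vary in length. Many placements of gaps then cost about the same, and the program can pick those that suit the morphological tree, hiding molecular disagreement. Such data call for fixing homologous positions by secondary structure beforehand.

Your fragments have constant lengths and only scattered substitutions. Moving bases out of register would require both an insertion and a deletion, and would usually create mismatches as well. Morphology therefore has essentially no competing alignments to choose among, and dividing the genes by structure would gain you little.

Load the six fragments, give morphology a weight of one, and run replicated searches until you repeatedly reach the same best length. Report Bremer support, since resampling six whole fragments is not comparable with resampling sites. As in any combined study, also run the molecules and morphology separately, so readers can see which data support each group.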